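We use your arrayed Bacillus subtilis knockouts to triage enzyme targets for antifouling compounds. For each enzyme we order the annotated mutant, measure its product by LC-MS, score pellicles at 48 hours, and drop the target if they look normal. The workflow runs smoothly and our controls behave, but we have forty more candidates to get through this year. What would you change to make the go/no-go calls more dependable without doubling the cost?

I would change the drop rule, so that a normal pellicle counts against a target only when its product is gone or strongly depleted and you have covered its paralogues. If the product persists, a paralogue, a bypass or the medium may be supplying it. Mark those candidates unresolved, confirm the deletion by PCR, and retest in defined medium.

Even with depletion, a paralogue making little of the product may control biofilm, as appears true of polyphosphate kinase 1 in Acinetobacter baumannii. Evidence elsewhere is mixed, so check in Bacillus: search each candidate by protein similarity, note unrelated enzymes making the same product, and score their mutants even if product levels are normal. Single-copy enzymes need no extra strains. Build a double mutant only where the singles look normal and one compound could plausibly hit both.

Next, check the background. The standard arrayed knockouts are in strain 168, which makes weak biofilms and can hide real effects. If you haven't already, move the marked deletions into a competent NCIB 3610 derivative such as DK1042. Transformation with genomic DNA takes a few days per batch, and keeping two independent clones helps expose unwanted mutations carried across.

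I would also photograph the same wells at 24, 48 and 72 hours, since a delayed pellicle can look normal by day two. Use three independent cultures in MSgg at 30 °C, score them blind against the parent and an eps or tasA mutant, and record planktonic growth to identify strains that are simply sick. Because pellicles form at an air interface and fouling happens on solids, add a crystal violet assay on submerged coupons of your relevant material before dropping anything.

To pay for this, run the plate assays first and batch the LC-MS on frozen extracts from those same conditions. Save complementation for the few hits going forward, removing the resistance cassette if effects on downstream genes are likely. Inducible CRISPRi is useful for those finalists too, because partial knockdown is closer to what an inhibitor achieves.

Before starting the forty, look through your dropped targets for any that still made their product or have untested paralogues. That costs an afternoon and shows which earlier calls deserve reopening.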